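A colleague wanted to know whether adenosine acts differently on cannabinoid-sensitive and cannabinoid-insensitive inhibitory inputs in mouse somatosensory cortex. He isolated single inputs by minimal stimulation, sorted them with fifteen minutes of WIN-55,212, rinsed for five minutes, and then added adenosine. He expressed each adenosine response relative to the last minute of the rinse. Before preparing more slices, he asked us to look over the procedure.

Taken at face value, his comparison could mistake lingering cannabinoid suppression for a difference in adenosine sensitivity, because long WIN applications wash out poorly. Sorting needs only a partial dip. He should give 1 µM for just 2 minutes, perfusing submerged 300 µm slices at 10-12 ml/min and 32 °C, then wash for about 5 minutes without antagonist. Adenosine follows only once amplitude is stably within the original baseline range. Evidence for recovery is thin and comes from rat hippocampus, so he should check it in cortical pilots and put WIN last if it fails.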